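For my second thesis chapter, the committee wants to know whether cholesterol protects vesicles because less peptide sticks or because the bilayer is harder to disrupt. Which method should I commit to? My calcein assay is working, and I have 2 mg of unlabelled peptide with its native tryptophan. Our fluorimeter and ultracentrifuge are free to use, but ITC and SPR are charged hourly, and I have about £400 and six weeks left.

Commit to tryptophan fluorescence titrations, paired with your calcein assay at matching peptide and lipid concentrations. Together they give leakage against bound peptide per lipid. If the curves with and without cholesterol overlap on that axis, weaker binding explains the protection. If cholesterol vesicles need more bound peptide, the bilayer is harder to disrupt. You may well find both.

Titrate 2 to 3 µM peptide with dye-free 100 nm vesicles up to about 1 mM lipid, using 0, 20 and 40% cholesterol in your leakage buffer. Add samples matching your leakage concentrations, temperature and incubation time, since the partition coefficient can vary with both peptide and lipid. Excite at 280 nm and record 310 to 450 nm. Subtract vesicle blanks and correct with a parallel titration of free tryptophan, since cholesterol changes scattering. Keep any anionic lipid fraction constant. Three preparations of each in small cuvettes should use under half your peptide.

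Fit each spectrum with two log-normal bands, fixing the free band's position and width from a known peptide concentration in buffer. Its amplitude relative to that standard gives free peptide, and the rest is bound.

You can cross-check the trend by measuring the half-release dose at four or five lipid concentrations. However, the slope of dose against lipid is only an apparent bound ratio and may overstate binding, so base your conclusion on the spectra.

If the Trp signal barely changes or the bands won't separate, pellet sucrose-loaded vesicles in the ultracentrifuge and measure the peptide left in solution, with a lipid-free control for tube losses. This also catches shallow binding that fluorescence can miss.

Allow one week for a pilot, three for measurements and two for repeats and writing, and spend the £400 on lipids.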